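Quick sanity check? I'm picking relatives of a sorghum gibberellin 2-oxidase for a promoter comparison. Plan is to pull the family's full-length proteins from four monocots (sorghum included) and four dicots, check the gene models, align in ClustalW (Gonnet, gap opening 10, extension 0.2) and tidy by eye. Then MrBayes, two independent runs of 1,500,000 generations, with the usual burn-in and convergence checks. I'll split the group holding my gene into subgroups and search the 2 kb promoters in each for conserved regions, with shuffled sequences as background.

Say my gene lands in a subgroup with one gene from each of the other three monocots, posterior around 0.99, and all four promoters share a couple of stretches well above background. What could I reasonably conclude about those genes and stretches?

I'll follow the sequences from genome to score. At retrieval, a paralogue could be left behind, and in alignment, divergent ends could be mispaired. Either could disturb the grouping, but with checked models and a conserved dioxygenase core, errors would have to be substantial to manufacture a well-supported clade containing one gene per species. Hidden duplication and loss remain possible, though less economical than orthology.

Next I swap proteins for upstream DNA. Cutting at 2 kb leaves distant elements behind, which loses candidates without inventing any. The window could include untranslated leader or repeats, so I'd check where the hits fall.

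Finally, shuffling keeps composition but discards ancestry, so a high score could reflect sequence that simply hasn't had time to diverge. That matters for close pairs such as sorghum and maize. Across all four, assuming they span lineages as distant as rice, unconstrained promoter sequence should be largely eroded, so discrete shared blocks suggest selection.

I'd conclude that the four genes are probable orthologues and that the stretches are conserved noncoding sequences, making good candidates for shared regulatory elements. Showing which factors bind them, or whether they control expression, would take binding and reporter experiments.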